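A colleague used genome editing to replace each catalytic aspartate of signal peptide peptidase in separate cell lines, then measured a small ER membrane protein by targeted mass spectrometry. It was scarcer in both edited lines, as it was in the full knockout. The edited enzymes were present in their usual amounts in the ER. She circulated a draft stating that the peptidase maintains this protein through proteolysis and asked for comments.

The draft establishes that two residues are required, but it cannot yet say why. Catalytic aspartates can help grip an intact partner and shield it from degradation. Editing either one may therefore remove shelter along with catalysis. Working at the native locus does not separate those functions, and neither does a more precise instrument.

The most valuable addition is a line that keeps both aspartates yet cannot cleave. She should screen PAL-motif substitutions for normal abundance, ER localization and undetectable activity, then knock one in. An active allele changed near an aspartate will control for local disruption. Every line needs a cleavage assay with an established substrate.

From normalized peptide intensities, she should calculate R = (edited − knockout)/(parental − knockout), with the knockout serving as the empty-vector baseline. Confidence intervals across independent clones are essential, since a nonsignificant difference from the parent is not equivalence. She should also immunoprecipitate the target and express bound peptidase per unit of target recovered, using an ER relative such as expressed SPPL2c to check specificity.

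An inactive allele with R close to one would overturn her claim. If that allele is PAL, and the aspartate edits also weaken binding, protective binding at the active site becomes the preferred explanation. Her claim gains support if every inactive allele loses the effect but preserves binding. Universal loss of both would settle nothing.

She should then measure transcript levels and, if possible, degradation rates. Testing whether extra target inhibits this peptidase but not its relative would probe active-site occupancy. Deleting the target and measuring endogenous substrates would show whether any inhibition matters at native levels.

Protection of this kind is known from one pair, using overexpressed mutants and no structure. Its frequency is unknown, so her own binding data must show whether the PAL edit separates the functions here.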